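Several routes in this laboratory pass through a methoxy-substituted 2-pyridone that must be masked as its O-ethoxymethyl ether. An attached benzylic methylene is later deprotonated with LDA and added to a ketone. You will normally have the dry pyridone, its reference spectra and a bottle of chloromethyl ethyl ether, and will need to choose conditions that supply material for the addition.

1. Choose diisopropylethylamine (DIPEA) in DMF, and leave out silver. Despite the usual rule, silver carbonate can give solely N-alkylation with this reagent, and less polar solvents also favour nitrogen.
2. Dissolve a trial portion at 0.3 M in dry DMF. Add 2 equivalents of DIPEA, then 3 of chloromethyl ethyl ether, and stir for 3 hours at room temperature. Work in a hood, because the ether is a volatile carcinogen.
3. Add water, extract with ethyl acetate and integrate the crude NMR spectrum. Roughly 4:1 O to N is a reasonable hope, but precedent is thin. If your ratio is poor, adjust solvent polarity first.
4. Separate on silica, starting with 9:1 hexanes/ethyl acetate, and record carbon spectra. The acetal methylene lies near 91 ppm in the O-ether; expect 71–78 ppm for its N-linked counterpart. Mass and the proton singlet cannot settle the assignment.
5. Lithiate the confirmed O-ether. The N-isomer can develop the normal wine-purple colour without adding to the ketone, so redo the protection before adjusting the lithiation.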